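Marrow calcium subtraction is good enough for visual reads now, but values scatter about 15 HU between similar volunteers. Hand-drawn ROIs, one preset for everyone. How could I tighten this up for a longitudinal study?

I'd first find out how much of that 15 HU is measurement error. Much of it may be real, since a difference of ten percentage points in marrow fat shifts values by roughly that much. For a longitudinal study, what matters is repeatability within each person.

Have the same reader redraw ROIs on ten existing scans, blinded. If the readings disagree by more than a few HU, fix the ROIs first. Use large 3D volumes 2 to 3 mm inside the cortex, avoiding veins and bone islands, and copy them to registered follow-ups in 3D Slicer. Average several vertebrae or sites if the disease allows.

Next, plot marrow values against body diameter and bone density. A trend with size suggests the single preset is at fault, because calcium's ratio can rise or fall with size, depending on the acquisition. Calibrate it with hydroxyapatite rods in two or three phantom sizes, then keep each person's setting unless their size changes appreciably. If your preset is adapted from LiverVNC, turn off its iodine beam hardening correction for both calibration and analysis, since it overcorrects calcium in larger bodies. A trend with density may also mean a wrong ratio, though fatty marrow and low density naturally go together.

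Fix the scanner, kV pair, kernel, centring and software version, and scan a phantom each study day. Analyse change from baseline, taking 2.8 times the within-person SD from repositioned repeat scans as your threshold for real change. If that is still too large, Dixon MRI is better for tracking marrow fat.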